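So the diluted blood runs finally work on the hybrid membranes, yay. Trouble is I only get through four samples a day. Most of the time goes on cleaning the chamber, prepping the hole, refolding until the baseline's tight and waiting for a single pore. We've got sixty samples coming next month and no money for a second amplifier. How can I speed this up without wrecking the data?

The biggest gain is to stop making a new membrane for every sample. Once you have a good single pore, keep it and exchange the solution, since hybrids tolerate that relatively well. Two syringes, one pushing and one pulling at the same rate, make a cheap perfusion system. Start around 0.5 to 1 mL/min, keep the level constant and the inlet away from the aperture, and pass through five to ten chamber volumes. Disconnect the tubing for recording if it adds noise, and collect the outflow as blood waste.

Record a short blank between samples, and continue only if the open-pore current, noise and event rate return to baseline. Set those limits beforehand, and retire any pore that fails after a second wash. Validate this first by alternating high-spiked and unspiked blood, then comparing a few samples against fresh membranes. That will show up carryover and tell you how many samples one pore can handle.

Next, take preparation off the rig. Keep three or four chambers in rotation, cleaned in a batch with films already mounted, and pretreat the next while you record. If your pretreatment contains silicone oil, try 4% v/v hexadecane in pentane on a clean film, because silicone oil can make DPhPC/PBD-PEO hybrids leak and refolding leaves it in place. If a membrane won't seal after three folds or ten minutes, swap chambers. The rotation is also your fallback if blood fouls the pores too quickly for reuse.

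To shorten the wait for insertion, titrate the protein until a pore arrives in about five minutes, using single-use aliquots, brief stirring and a higher voltage that the membrane tolerates. Flush out the spare protein immediately, and only then add blood. Record to a fixed event count where you can, since 400 events gives about 5% counting error on a rate.

Run a standard on every pore, randomise sample order and repeat about one sample in ten on a different pore. Eight to twelve a day is a reasonable target, but even your current pace finishes in fifteen working days, so you can afford to be strict about rejecting runs.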